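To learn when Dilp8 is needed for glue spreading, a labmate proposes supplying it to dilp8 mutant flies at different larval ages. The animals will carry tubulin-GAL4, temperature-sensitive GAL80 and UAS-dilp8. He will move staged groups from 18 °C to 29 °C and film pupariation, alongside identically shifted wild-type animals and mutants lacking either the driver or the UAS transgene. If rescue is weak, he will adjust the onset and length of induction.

The plan is sound. Weak rescue can mislead when a driver made from a gene's own enhancer disrupts the very phenotype being scored. Glue spreading is vulnerable to this with the Lgr3 fragment R18A01, whose constructs impair the behavior by themselves while leaving puparium shape normal. Here, however, expression comes from a tubulin promoter, and the animals carry no enhancer construct from either Lgr3 or dilp8. That concern doesn't apply, and he has no reason to find a replacement driver.

His controls already address temperature and leaky expression. He should stage larvae carefully, since they develop much more slowly in the cold, and allow for the lag between warming and Dilp8 production. He can then score the films blind and compare the fraction spreading glue with the matching controls for each shift.

Incomplete recovery in this design points first to the ordinary explanations, namely too little Dilp8 or expression at the wrong time. He should run the experiment as written and adjust induction as proposed.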